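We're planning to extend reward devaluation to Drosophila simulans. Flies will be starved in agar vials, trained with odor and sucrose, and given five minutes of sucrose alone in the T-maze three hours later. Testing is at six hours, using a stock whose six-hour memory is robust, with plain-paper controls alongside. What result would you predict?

One might doubt that another species remembers long enough, but your stock's robust memory settles that. I would focus on where the second reward occurs. When a behavioral effect is tied to particular surroundings, testing a new species outside them can make a procedural failure look like a biological difference.

In melanogaster, sugar in the maze leaves the memory intact, whereas sugar in housing vials weakens it, including in flies trained in vials. Context mismatch thus isn't the explanation, and the cause remains open. I suspect that you'll see little change and be tempted to call simulans resistant, though I can't be sure that the requirement carries across species.

To find out, add exposure in housing-type 25 ml vials with 3 ml of 1% agar, lined with dried sucrose paper. Add no odor, because a novel one protects the memory in melanogaster. Give each container its own plain-paper control and at least ten replicates per condition. If simulans behaves like its relative, scores should fall only after sucrose in the vials.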